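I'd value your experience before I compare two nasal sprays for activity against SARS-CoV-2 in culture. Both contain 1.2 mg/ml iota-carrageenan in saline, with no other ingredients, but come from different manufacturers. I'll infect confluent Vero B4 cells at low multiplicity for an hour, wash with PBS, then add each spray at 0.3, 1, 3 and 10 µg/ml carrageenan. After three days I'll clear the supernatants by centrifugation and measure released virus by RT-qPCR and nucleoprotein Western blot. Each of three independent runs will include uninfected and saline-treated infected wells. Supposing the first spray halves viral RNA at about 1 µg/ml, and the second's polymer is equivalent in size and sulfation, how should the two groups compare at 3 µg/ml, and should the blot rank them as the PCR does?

With equivalent polymer at the same dose, I'd expect matching inhibition at 3 µg/ml, roughly 75% less viral RNA than the saline controls on a simple dose-response curve, or more if it is steep. Could three days of exposure harm the cells and mimic that? It would require toxicity at a few µg/ml, but iota-carrageenan is a large polymer that acts mainly outside cells and is generally tolerated far above your top dose. Even there the spray is diluted 120-fold, with only saline accompanying it, so toxicity is an implausible explanation. The sprays should be indistinguishable within run-to-run scatter, and the blot should agree, though less precisely, showing similarly weakened nucleoprotein bands for both.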